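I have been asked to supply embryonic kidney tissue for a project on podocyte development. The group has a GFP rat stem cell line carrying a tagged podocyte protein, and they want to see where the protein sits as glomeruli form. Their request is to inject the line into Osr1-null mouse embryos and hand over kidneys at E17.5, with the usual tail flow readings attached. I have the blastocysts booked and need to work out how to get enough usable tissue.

Every kidney I deliver must come from an embryo with enough rat cells to build it that is still alive at dissection. Enough means around 30–40% in the tail, and those embryos probably will not last beyond E14.5. Waiting until E17.5 could leave me nothing.

I will harvest at E13.5 and chart kidneys per null against tail percentage, since that threshold is tentative and this line may differ. Podocytes can then develop during five to seven days on filters in DMEM with 10% serum, and I will check them with WT1 staining.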